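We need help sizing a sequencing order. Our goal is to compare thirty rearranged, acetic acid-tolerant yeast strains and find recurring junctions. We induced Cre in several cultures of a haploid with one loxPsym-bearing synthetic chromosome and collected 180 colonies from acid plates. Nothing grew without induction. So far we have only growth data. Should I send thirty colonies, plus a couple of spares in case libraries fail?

Measure how many are rearranged before ordering, because thirty colonies might give you only about ten useful genomes. That is a loose expectation from sparse evidence. Your clean control shows dependence on induction, yet the induced cultures can still be rich in cells that escaped Cre and its damage.

Screen a random subset by PCR across loxPsym sites to obtain the positive fraction, p. Sequence some negatives, checking split reads and depth, to obtain the fraction of them that are rearranged, q. Then calculate f = p + (1 − p)q. Budget for about 30/f unscreened colonies, allowing for uncertainty in f, or keep screening until you have thirty confirmed positives.

If you need more isolates, select for acid tolerance and Cre activity simultaneously. Use convergent URA3 and LEU2 lacking start codons, between opposing wild-type loxP sites behind one promoter and start codon, so that inversion confers Leu+ growth. Pick an induction time from switching and viability, plate without leucine at the acid dose that just blocks the parent, and measure f afresh. Rebuild recurring junctions in the parent before crediting them with tolerance.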